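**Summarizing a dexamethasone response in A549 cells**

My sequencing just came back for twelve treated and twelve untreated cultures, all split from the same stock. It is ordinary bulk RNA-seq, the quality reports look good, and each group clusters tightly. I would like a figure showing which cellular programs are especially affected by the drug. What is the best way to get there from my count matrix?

**Top answer**

Tight clusters may mean low dispersion, which undermines the usual label-permuting gene-set enrichment analysis (GSEA) even with twelve replicates. Scores then increase with read count, and a few heavily expressed responders can push an ordinary set beyond anything seen after shuffling.

Start by estimating dispersions from your raw matrix in edgeR. Next, normalize by median of ratios and calculate signal-to-noise, (mean1 − mean2)/(SD1 + SD2). Sort by mean count and boxplot the scores, 1,000 genes at a time.

If the spread grows steadily beyond a few dozen reads, **switch to preranked GSEA with classic, unweighted scoring and gene-set permutation**, supplying signed scores for all expressed genes. If it levels off and most dispersions top 0.1, permuting labels is fine.

Before making the figure, check that no featured program hinges on a few high-count leading-edge genes. Run camera on those programs too, since preranking overstates significance when genes are correlated, and it is still unclear which GSEA mode makes fewer errors on real data.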